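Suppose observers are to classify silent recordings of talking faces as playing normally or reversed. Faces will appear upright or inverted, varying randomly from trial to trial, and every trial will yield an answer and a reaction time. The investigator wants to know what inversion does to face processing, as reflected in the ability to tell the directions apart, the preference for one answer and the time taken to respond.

Start with one trial. In signal detection terms, a clip supplies noisy evidence of forward motion, and the observer says "forward" if it exceeds a threshold. Take the evidence to be normal with unit variance, centred on +d′/2 for forward clips and −d′/2 for reversed ones, with the threshold at c.

Let H and F be the proportions of "forward" answers to those two kinds of clip, and z the inverse cumulative normal. Then z(H) = d′/2 − c and z(F) = −d′/2 − c. Solving gives d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.

Nothing in this algebra says that the face alone sets the threshold or the response time. With orientations interleaved, c is about 0.3 lower for upright faces, and inverted faces are answered slightly more slowly. With orientations blocked, neither difference is evident, though small ones may remain. The upright d′ advantage is roughly 0.5 either way. An interleaved experiment alone therefore cannot assign all three effects to face processing.

Observers might reset their threshold for each block, but that is conjecture, and practice or differences between observers could also account for the discrepancy. It follows that arrangement must be varied while the rest stays fixed.

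1. Run interleaved and blocked versions with the same observer pool, trial counts and exclusion rules.
2. In the blocked version, give half the observers each orientation order.
3. Match clips across orientations, balance playback directions within blocks and collect answers after each clip ends.
4. Note which clips contain blinks, since those without give lower sensitivity and more "forward" answers in either version.
5. Calculate d′, c and mean log reaction time per observer and condition, and compare orientations. Test each c against zero too, with negative values indicating a "forward" preference.
6. Test the design-by-orientation interaction, which directly asks whether the gaps change.

Report the sensitivity effect. Call a bias or speed gap design-dependent if it reliably shrinks, and not explained by interleaving alone if it persists.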